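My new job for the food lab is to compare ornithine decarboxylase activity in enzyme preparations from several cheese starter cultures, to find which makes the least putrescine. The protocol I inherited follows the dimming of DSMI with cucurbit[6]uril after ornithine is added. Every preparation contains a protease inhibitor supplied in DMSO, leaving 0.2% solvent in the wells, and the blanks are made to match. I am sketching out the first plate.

I must get DMSO down to about 0.005% at the reading. It competes with DSMI for the host, so 0.2% would cost nearly four fifths of my signal, matched blanks included. Every culture could look reassuringly inactive.

I'll incubate without reporter, dilute timed portions at least 40-fold into it, and read immediately. Putrescine standards in the same diluted mixture will show whether I can still detect product. Since the limit has little evidence behind it, I'll first check brightness and putrescine response across a DMSO range in our buffer.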